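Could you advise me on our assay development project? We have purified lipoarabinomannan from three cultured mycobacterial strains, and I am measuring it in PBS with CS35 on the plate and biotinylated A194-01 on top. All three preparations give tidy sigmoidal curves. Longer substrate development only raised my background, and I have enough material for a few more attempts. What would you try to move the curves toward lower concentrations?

I would strip the antigen's esters, since succinate and similar groups probably keep your antibodies off many arabinan tips. Give half of each preparation 0.25 N NaOH at 37 °C, taking two hours as a first guess. Neutralize, desalt, and match it to the native half by carbohydrate content. You can anticipate needing some eight to ten times less for saturation, although the evidence is narrow, so compare both halves yourself. Do that in your sandwich, where losing the lipid anchor does no net harm. Directly coated wells would mislead you, because deacylated LAM adsorbs poorly.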